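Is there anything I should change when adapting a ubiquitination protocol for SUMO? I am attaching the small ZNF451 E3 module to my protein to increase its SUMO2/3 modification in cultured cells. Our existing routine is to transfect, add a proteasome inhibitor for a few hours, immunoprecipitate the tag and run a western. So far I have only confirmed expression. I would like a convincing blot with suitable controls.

The biggest change is to skip the proteasome inhibitor. SUMO chains can mark proteins for destruction, but if your fusion is fairly stable, there is little to rescue. Meanwhile, the inhibitor makes other proteins hoard SUMO2/3. That is probably why it can leave these fusions less modified than they would be in untreated cells.

Treat this as a default, since the evidence is limited and reports disagree. Try your construct once with and without the inhibitor, divide the immunoprecipitated SUMO2/3 signal by the tag signal, and check free SUMO2/3 and total fusion in the inputs. Use the drug only if you see a real gain.

For an inactive module, mutate both SUMO-interacting motifs. Changing just one can leave enough activity in cells to alter your protein's behavior. Run the unfused protein as well, and confirm that the bands disappear after four hours with the SUMO E1 inhibitor ML792 at 5 µM.

Finally, harvest after 24 to 48 hours of expression, with 20 mM N-ethylmaleimide in cold lysis buffer to preserve the conjugates.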